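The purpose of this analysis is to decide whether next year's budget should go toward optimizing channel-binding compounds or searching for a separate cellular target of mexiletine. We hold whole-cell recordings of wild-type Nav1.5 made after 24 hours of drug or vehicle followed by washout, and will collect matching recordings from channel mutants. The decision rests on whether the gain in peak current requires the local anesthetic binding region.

Acute block and chronic enhancement can depend on different residues: mexiletine's enhancement persists in F1760A but is lost in Y1767A. Our primary comparison will therefore be Y1767A against wild type. We will estimate each construct's treated-to-vehicle peak current density ratio and test the construct-by-treatment interaction, with cells nested within transfections. An interaction with enhancement confined to wild type will favor compound optimization, subject to expression and gating checks, since binding is only inferred. A continued response in the conventional F1760A mutant will not justify searching for another target.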